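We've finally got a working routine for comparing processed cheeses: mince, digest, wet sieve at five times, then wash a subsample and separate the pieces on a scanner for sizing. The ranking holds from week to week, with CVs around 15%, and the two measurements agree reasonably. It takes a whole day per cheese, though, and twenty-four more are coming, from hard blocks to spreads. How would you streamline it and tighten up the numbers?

I'd make sieving the routine measurement and scan only oddities, since the two methods agree.

1. Check whether three of your five times preserve the existing ranking. If so, keep those and compare area under the retention curve.
2. Run four cheeses daily, staggered, with one pot per time point to avoid subsampling error.
3. Standardise mincing temperature, rinse volume and sieving time, which are likely sources of scatter.
4. Dry the retained solids overnight and express them relative to starting dry matter.
5. Include a reference cheese in every batch, and put duplicates on different days.

Pilot the hardest block and softest spread first. Spreads won't mince, so extrude them from a syringe and rank them separately. If they disperse before your first sample, add a five-minute point. If a sticky cheese gives unexpectedly high retention, photograph its digest undisturbed, since the sieve may be holding clumps that washing and separating would hide.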